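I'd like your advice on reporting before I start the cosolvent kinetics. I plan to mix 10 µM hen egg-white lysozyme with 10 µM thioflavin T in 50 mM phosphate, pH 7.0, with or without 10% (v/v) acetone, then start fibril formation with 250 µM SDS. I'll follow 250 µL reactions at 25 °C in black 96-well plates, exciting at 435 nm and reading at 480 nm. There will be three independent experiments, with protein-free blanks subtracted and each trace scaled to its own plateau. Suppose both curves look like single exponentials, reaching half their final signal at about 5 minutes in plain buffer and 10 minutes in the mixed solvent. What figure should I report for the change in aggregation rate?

For a single exponential, the rate constant is ln 2 divided by the half-time. Could acetone be changing only the dye's response? It may alter thioflavin T's brightness or binding, but a constant change in signal cancels when you scale each trace to its plateau. To mimic a doubled half-time, the effect would have to develop over minutes, whereas solvent effects are essentially immediate and dye binding is normally much faster than your curves. Acetone also barely absorbs at 435 or 480 nm.

Fit each experiment separately to get a mean and standard deviation, and report that 10% acetone slows aggregation about twofold, lowering the apparent rate constant from 0.14 to 0.07 min⁻¹.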